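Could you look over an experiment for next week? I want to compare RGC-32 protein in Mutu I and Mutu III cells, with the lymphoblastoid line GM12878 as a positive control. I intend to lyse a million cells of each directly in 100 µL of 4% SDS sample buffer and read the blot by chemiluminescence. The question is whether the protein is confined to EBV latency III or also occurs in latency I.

Change the buffer before you harvest. As planned, Mutu I could look empty despite containing RGC-32, and you would wrongly conclude that the protein is exclusive to latency III. Adding NaCl brings out a weak latency I band and intensifies the latency III signal.

Make the buffer with 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue, 5% β-mercaptoethanol and 300 mM NaCl. The salt comes to 60 µL of 5 M stock per final millilitre. You don't need a pilot comparison, because the benefit is already known for this protein in EBV-positive B cell lines.

Lyse all three lines in this buffer, including GM12878, so that the lanes are comparable. Run equal cell equivalents together, probe for a loading control, and collect short and long exposures so that both strong and weak bands can be read without saturation. Expect very little protein in Mutu I, even if its mRNA is plentiful, and score a faint specific band there as low expression.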